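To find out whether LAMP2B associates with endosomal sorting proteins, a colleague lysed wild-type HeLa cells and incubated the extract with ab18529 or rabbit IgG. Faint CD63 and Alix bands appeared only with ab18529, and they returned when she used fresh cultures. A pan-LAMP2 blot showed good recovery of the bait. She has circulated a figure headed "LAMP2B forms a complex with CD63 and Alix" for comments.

Although sold as LAMP2B-specific, ab18529 also precipitates substantial LAMP2A, which associates with CD63 and Alix. Both faint bands could therefore belong to LAMP2A. Such carryover would recur in every repeat and be absent with IgG, while pan-LAMP2 staining cannot separate the co-migrating isoforms. The heading needs the following work, above all the LAMP2A blot and the knockout.

1. Lyse in 0.5% NP-40 and divide the extract equally among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Wash in 0.15% NP-40.
2. Probe all four eluates for each isoform, CD63 and Alix. Finding LAMP2A in the ab18529 lane marks that pulldown as mixed.
3. For both isoform pulldowns, divide each partner's signal by the LAMP2A signal, using unsaturated bands on the same blots. Comparable values suggest that LAMP2A is sufficient to explain the partner. Treat this as a hint, because antibodies against tails can dislodge bound proteins.
4. If the pulldown is mixed, repeat it after removing only LAMP2A through exon 9A. Confirm that LAMP2B, CD63 and Alix are still in the input. Another option is tagged LAMP2B, expressed near its natural level with the tail unobstructed.
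5. Keep the heading only if the partners persist without LAMP2A and disappear without LAMP2B. Losing them in the LAMP2A knockout indicates dependence on LAMP2A.

If she is confined to wild-type cells, she can send both isoform pulldowns for mass spectrometry, regarding hits that favor ab18529 as candidates and shared hits as unassigned. With mixed capture, her legend should say that the proteins co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A.

None of this proves that LAMP2B never binds CD63. The cross-reactivity evidence is qualitative and comes from one human line, and steps 3 to 5 are reasoned rather than validated. The isoforms might also associate with each other. Recovering LAMP2A with her lot from LAMP2B-null cells would confirm true cross-reaction.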